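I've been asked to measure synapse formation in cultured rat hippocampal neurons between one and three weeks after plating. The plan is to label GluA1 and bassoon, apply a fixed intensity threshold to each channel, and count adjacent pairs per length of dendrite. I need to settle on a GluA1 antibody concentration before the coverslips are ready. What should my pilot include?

My instinct is to dilute until the proportion of GluA1 puncta touching bassoon drops. But that warning may never come. In array tomography of mouse cortex, some validated glutamate receptor antibodies keep that proportion over a hundredfold dilution while half or more of the detected synapses vanish.

I can't assume cultures behave alike, particularly with a fixed threshold, so I'll track pairs per length of dendrite as well. I need sister coverslips at the suggested dilution, at a fifth and a twenty-fifth of that concentration, and without GluA1 antibody. Bassoon, exposure and thresholds stay identical. I'll also move the bassoon image a few micrometres and recount, to estimate accidental pairing.

Three things would let me treat the proportion as flat: a spread within roughly 15 percentage points, values well above accidental pairing, and hardly any pairs without antibody. If any of these fails, I'll titrate more finely and consider only conditions that clearly outperform both controls. If all hold, I'll run every age at the lowest concentration that keeps the pair count up.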